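A lymphatic physiologist would expect a pressure gradient that suppresses contractions in a short rat vessel segment to suppress them in a long one. I read that it seldom does, even in healthy segments, probably because their greater resistance reduces shear. My general note is that a stimulus adequate for one preparation can hide a real capacity in another.

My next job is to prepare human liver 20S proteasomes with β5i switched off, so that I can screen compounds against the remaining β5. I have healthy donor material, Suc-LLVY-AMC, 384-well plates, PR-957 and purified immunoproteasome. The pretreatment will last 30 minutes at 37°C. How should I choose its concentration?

I would be relying on one treatment to cover several forms of an enzyme, and a level set on the most responsive would leave the others partly working. Immunoproteasome is my short segment, and the liver's β1–β2–β5i intermediate is my long one. With its β5i still active, a β5i inhibitor could register as a β5 hit.

That intermediate needs more PR-957 than the other β5i subtypes, though the evidence is slim and I must measure the shift. The vessels can be helped with a supplement, whereas I must adjust dose without losing β5. I will obtain the other three subtypes and titrate all four, plus liver, from 10 nM to 10 µM. I will pretreat where β1–β2–β5i is silent and standard proteasome intact, and counterscreen hits on pure standard proteasome if no such window exists.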